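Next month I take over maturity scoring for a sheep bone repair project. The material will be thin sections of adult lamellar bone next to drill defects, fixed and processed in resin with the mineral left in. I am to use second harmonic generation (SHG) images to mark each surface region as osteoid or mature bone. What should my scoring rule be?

A quick "brighter means older" rule could award my top score to tissue that has not mineralized. Deep osteoid can outshine bone while holding far fewer fibrils, and it pushes the SHG border out by roughly 8 µm.

Why would such a sparse layer give signal? My best guess is that its collagen molecules are in order already. Does mineral then dim the bone next door? Possibly, though collagen density, orientation or packing, in life or after dehydration, could also account for the contrast.

I can write a rule without those answers. I will map calcium on a few sections after SHG, align each to itself by internal features, and look for signal outside the mineral. I will also take the osteoid-to-bone intensity ratio, subtracting background, avoiding saturation, matching lamellar direction and excluding the roughly 10 µm mineral ramp. It must exceed one before I describe our osteoid as brighter.

If SHG overshoots, my first scoring rule will use each section's calcium map to decide what counts as bone.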